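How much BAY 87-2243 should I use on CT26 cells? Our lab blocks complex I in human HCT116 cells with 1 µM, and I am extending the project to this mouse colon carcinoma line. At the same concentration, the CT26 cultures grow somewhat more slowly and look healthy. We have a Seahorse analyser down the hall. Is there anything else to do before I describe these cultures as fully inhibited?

Yes, measure their respiration, because partial blockade also slows growth. Mouse cells can need roughly twenty times more BAY 87-2243 than human cells, whereas EVP 4593 may shift only about twofold. Few lines support these estimates, so titrate CT26 itself.

1. Run a series from below 1 µM to at least 20 µM. Delivering 20 µM at 0.1% DMSO takes a 20 mM stock, so check solubility.
2. Record basal oxygen consumption, then inject inhibitor, oligomycin, separately titrated FCCP, and rotenone with antimycin A.
3. Subtract each well's rotenone/antimycin rate from its FCCP rate, and divide treated by vehicle. Take the lowest dose that brings this ratio near zero. Basal respiration can vanish while complex I capacity remains.
4. Grow parental and isogenic NDUFS3 knockout cells at that dose for 72 hours with pyruvate and uridine, each with a vehicle control.

Don't reject the dose because it looks high. The knockouts lack functional complex I, so slower growth in treated knockouts is what would reveal an off-target effect.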